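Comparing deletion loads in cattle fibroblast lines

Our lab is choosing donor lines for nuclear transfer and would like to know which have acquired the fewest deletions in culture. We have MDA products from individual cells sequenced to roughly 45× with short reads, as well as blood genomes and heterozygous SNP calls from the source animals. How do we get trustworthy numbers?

Phase breakpoint reads to nearby SNPs to screen out amplification chimeras, but leave room for one misaligned read. Mismapping and faulty clipping make some deletion reads resemble reference, so insisting on unanimity sacrifices around three in ten real events.

After rescoring reads against the junction consensus, require at least two supporting reads. Permit one non-supporting read on the deleted haplotype and no deletion reads on its partner. Remove candidates found or poorly covered in blood, those with over 40% inverted supporting pairs, and those whose internal heterozygous SNPs average over 10% minor allele fraction.

The allowance lets more artifacts through, so calibrate every cell. Calculate T(c) as candidates with c supporting reads per position with c phaseable reads. Fit T(c) = k1 + E(c), with E(c) = k2·exp(−k3(c−2)) and nonnegative parameters. Accept calls from the lowest count whose tail sums give ΣE/ΣT < 0.1, excluding cells without a decaying fit. Compare lines using k1 scaled to the genome.

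Performance in cattle needs checking, so measure recovery of phaseable inherited heterozygous deletions with zero and one exception allowed.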